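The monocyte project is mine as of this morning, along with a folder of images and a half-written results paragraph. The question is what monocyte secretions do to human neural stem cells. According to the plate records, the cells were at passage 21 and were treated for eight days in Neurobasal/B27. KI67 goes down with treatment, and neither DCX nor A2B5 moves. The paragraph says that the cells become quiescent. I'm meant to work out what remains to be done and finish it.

These cells can slow their division under conditions that prevent a differentiation response from showing. So the KI67 drop doesn't validate my other two stains. Neurobasal/B27 could be hiding both responses, and twenty-odd passages could have removed the glial one.

My priority is therefore a repeat below passage 10 in KnockOut DMEM/F-12 plus 2% B27, next to the same cells in Neurobasal/B27. I need a proven inducer in both, especially since this effect is only tentatively known from one line.

I'll make a shared batch from one million monocytes per millilitre, kept for 48 hours in serum-free StemPro neural medium, and confirm that they survive. Doses will be 5%, 12.5% and 25% for eight days, each against identically incubated cell-free medium.

Then I'll look at the interactions in percent positive ~ conditioning × basal medium × dose + (1 | experiment). Rising markers would indicate early differentiation. Flat markers in both bases, with working inducers, would make the null believable.

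For now, I'm deleting "quiescent", specifying the medium and passage, and noting that differentiation may be masked.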